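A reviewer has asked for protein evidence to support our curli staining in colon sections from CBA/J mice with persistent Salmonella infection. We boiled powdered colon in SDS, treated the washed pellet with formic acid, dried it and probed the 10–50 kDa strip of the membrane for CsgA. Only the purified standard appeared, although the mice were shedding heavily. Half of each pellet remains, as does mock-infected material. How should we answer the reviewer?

Repeat the blot before replying. Colon curli can withstand one acid exposure that readily dissociates your standard, remaining in wells your strip excluded. Put the remaining pellets, including mocks, through three consecutive rounds of fresh 90% formic acid, freezing (−80°C, one hour) and lyophilization (24 hours), using a hood and an acid-safe dryer. Load without boiling, then transfer and probe everything, wells included. Released CsgA runs near 15–17 kDa, with a dimer around twice that. Infection-specific signal confined to the well suggests unfinished depolymerization and calls for additional rounds.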